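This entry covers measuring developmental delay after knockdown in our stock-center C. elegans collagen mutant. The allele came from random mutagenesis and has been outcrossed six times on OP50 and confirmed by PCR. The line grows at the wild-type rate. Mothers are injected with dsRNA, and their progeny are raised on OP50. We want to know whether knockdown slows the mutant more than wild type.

1. Check which food the scored animals eat. Moving to HT115 can expose a background mutation that is nearly silent on OP50, such as the copper-importer defect in RB2355, even without RNAi. That move calls for testing outcrossed lines against an independent allele on pure HT115, since 1% OP50 can hide the problem. Here the food never changes, so the existing growth baseline applies and you can proceed.
2. Inject mutant and wild-type adults with target or control dsRNA. The control accounts for the effects of injection.
3. Let the mothers recover overnight, then collect eggs for two hours. This skips the earliest embryos, which may escape knockdown, and synchronizes the rest.
4. Raise all groups at 20°C and record time to mid-L4 in three replicates. Use one batch of plates so that conditions match.
5. Calculate each genotype's delay relative to its own control, then compare the delays. This separates the response to knockdown from baseline growth. Confirm any interaction with a second allele or rescue, as usual.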